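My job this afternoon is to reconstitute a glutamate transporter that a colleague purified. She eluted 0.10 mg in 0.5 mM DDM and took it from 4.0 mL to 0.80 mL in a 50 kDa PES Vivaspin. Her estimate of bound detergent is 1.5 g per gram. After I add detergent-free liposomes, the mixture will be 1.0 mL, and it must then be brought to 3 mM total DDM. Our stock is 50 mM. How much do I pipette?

Most people would multiply by five, reasoning that 70 kDa micelles cannot cross a 50 kDa filter. But dilute DDM crosses this PES membrane without accumulating, though it builds up with 50 kDa cellulose or 30 kDa PES. I need a factor for this device at this starting concentration.

Free DDM is initial × [1 + cf × (n − 1)], where n is the fold concentration. Taking the retention factor cf as zero leaves 0.5 mM, or 0.40 µmol. Bound detergent adds 0.15 mg, or 0.29 µmol, making 0.69 µmol.

My top-up is (target × mixture volume − amount present) / (stock − target), so (3 − 0.69) / 47 gives 49 µL. Multiplying by five would have suggested only 15 µL and left me well short.

That zero rests on few measurements, so I will first run her buffer through an identical spin and assay feed, retentate and filtrate, checking that the amounts balance. If she can spare some protein, I will assay that too, in case fouling held back extra DDM.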